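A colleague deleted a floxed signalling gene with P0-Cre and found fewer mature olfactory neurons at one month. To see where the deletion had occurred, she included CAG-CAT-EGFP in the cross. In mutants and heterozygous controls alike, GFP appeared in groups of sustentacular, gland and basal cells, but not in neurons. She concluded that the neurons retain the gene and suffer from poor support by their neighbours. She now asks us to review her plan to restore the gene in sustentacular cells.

Approving the rescue now would treat the neurons as genetically normal when some may lack the gene, and could direct months of breeding at the wrong cell type. CAG-CAT-EGFP can fail to mark postnatal receptor neurons while marking adjacent cells. Switching to Wnt1-Cre can give the same picture, whereas pairing P0-Cre with ROSA26-lacZ reveals a labelled neuronal subset. Her green basal cells, with no green neuronal progeny even in controls, should prompt that change of reporter.

The priority is to remap P0-Cre with ROSA26-lacZ, alongside the existing reporter. She should include animals with a working copy of the gene, so that neuronal loss cannot hide labelling.

Next she should validate both reporters. After a germline Cre cross, the number of labelled OMP-positive cells divided by the total should approach 100% at one month, and likewise for the other cell markers. Otherwise, darkness in that cell type says little. The reporter must also recombine when her driver acts, so any late activity calls for a stage-matched Cre control.

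Both reporters should be detected with antibodies, using tyramide amplification for β-galactosidase and thresholds from identically treated Cre-negative sections. Because patches are scattered, she should survey the whole cavity and keep fractions separate for each animal, cell type and reporter.

If the maps differ, she should sort GFP-negative neurons for genomic PCR. A recombined reporter means expression or detection failed, although an unrecombined one does not rule out Cre. In either case she should test the signalling gene directly in sorted neurons, since floxed loci recombine with different efficiencies.

Any claim of crest ancestry additionally needs another driver on the validated reporter, a search for local Cre and preferably Cre-independent tracing.

This discrepancy is not seen consistently across labs, so she must check it in her mice. If neurons carry the deletion, the rescue design must allow for a defect within them or their progenitors.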